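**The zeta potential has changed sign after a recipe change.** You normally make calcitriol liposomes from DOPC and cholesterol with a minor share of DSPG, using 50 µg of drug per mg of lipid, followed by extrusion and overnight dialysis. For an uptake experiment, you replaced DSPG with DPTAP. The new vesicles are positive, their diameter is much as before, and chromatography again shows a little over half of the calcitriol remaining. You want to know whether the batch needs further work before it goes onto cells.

Use the batch, and dilute it from its measured concentration as you normally would. A positive zeta potential is the expected result of replacing an anionic lipid with a cationic one.

Severe calcitriol loss is a concern when saturated DSPC is the main phospholipid in a cholesterol-containing membrane. Such vesicles emerge from extrusion and dialysis with only around 2% of the drug, whichever of these charged lipids they contain, and their size and zeta potential give no warning. Both of your recipes are built on unsaturated DOPC, for which roughly 60% is expected with either DSPG or DPTAP. Your chromatography agrees, so there is no reason to reformulate or add more drug.

Calculate the stock volume as target concentration × final culture volume / measured stock concentration. Do not multiply by a retention factor, because the assay already reflects processing losses. Run your usual free calcitriol comparison, and give control wells empty DPTAP-containing liposomes at the same lipid dose as the treated wells.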